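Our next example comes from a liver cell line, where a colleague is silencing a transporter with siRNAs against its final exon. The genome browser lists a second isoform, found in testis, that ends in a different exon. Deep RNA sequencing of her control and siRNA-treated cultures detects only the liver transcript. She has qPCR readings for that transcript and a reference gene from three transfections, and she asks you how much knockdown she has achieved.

Tell her to use the usual 2^(−ΔΔCt) calculation and report the answer as it stands. She subtracts the reference Ct from the transporter Ct, subtracts the corresponding difference for her non-targeting control, and raises two to the negative of that number. A two-cycle difference would mean that a quarter remains, or 75% knockdown. She does this separately for each siRNA and shows the variation among transfections.

Now, when would you ask her for more? You would do so if her cells expressed several isoforms. In that setting, an siRNA matching just one often moves the others as well, upward or downward depending on the reagent, and generally by a smaller amount. You would want every isoform measured under every siRNA, because the target reading alone would not tell you the resulting balance.

But look at her sequencing. The testis form is absent with and without treatment. An entry in a genome browser does not put a transcript in her dish. She has one isoform, and she has measured it, so her analysis is complete.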